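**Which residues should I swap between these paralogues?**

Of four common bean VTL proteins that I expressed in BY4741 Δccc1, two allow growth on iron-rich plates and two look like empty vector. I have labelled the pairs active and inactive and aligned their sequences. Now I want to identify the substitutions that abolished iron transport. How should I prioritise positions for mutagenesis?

The usual first move is to pick positions that separate the pairs, but your inactive pair may transport iron too. VTLs can fail in BY4741 yet rescue in the W303 derivative DY150, so you could be mapping a loss that never happened. Before ordering primers, repeat the high-iron spotting with all four in DY150 Δccc1, using matched wild-type, empty-vector and VIT1 controls. Reclassify any protein that reproducibly beats the empty-vector mutant as rescuing. Design swaps only if a difference remains and is not explained by protein abundance or localisation.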